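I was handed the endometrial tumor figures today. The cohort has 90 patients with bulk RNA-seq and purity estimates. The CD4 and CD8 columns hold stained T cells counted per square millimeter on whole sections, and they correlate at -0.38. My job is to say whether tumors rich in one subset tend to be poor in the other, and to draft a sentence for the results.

I should report the inverse association, with a scatterplot and confidence interval. A value like this would worry me if it came from least squares deconvolution of linear expression, where a few genes extreme in tumors can shift signal between similar references. Then I would remove every tumor's top signature gene and refit. These numbers, however, are cells counted on slides. No expression fit produced them, and densities need not sum to a fixed total. I will keep the subsets separate and write that higher CD4 density tends to accompany lower CD8 density.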